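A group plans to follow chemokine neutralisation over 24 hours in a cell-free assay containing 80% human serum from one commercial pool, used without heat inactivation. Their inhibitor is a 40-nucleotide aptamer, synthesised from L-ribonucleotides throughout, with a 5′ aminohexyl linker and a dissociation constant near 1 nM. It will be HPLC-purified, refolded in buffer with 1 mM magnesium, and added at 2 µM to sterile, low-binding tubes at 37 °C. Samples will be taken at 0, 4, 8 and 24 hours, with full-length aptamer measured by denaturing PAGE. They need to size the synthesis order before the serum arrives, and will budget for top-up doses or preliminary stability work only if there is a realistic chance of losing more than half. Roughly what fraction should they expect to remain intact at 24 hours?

Ordinary unmodified RNA would be degraded within minutes or less in 80% serum, but this aptamer is its mirror image. Serum nucleases are stereospecific and do not appreciably cleave an all-L backbone. The lack of heat inactivation, the choice of pool and the absence of a stated 3′ cap therefore matter very little.

Chemical cleavage remains, because attack by the 2′ hydroxyl is indifferent to handedness. Losing half of a molecule with 39 linkages in 1,440 minutes would require about 1.2 × 10⁻⁵ cleavages per linkage per minute. Typical values near neutral pH at 37 °C with millimolar magnesium are of the order of 10⁻⁷ to 10⁻⁶, giving roughly 0.5 to 5% loss, and base-paired regions tend to react more slowly.

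That estimate omits pH drift and trace metals. Serum becomes more alkaline as it loses carbon dioxide, which could accelerate cleavage severalfold, but even the upper rate would have to rise about twelvefold across the whole molecule for the entire day. That is unlikely for folded RNA in closed tubes. Transition metals in serum are largely protein-bound, and sterile handling makes microbial growth an unlikely complication.

Apparent loss is also unlikely to approach half. In an assumed 100 µl sample, the walls would have to take up 100 pmol, or about 1.3 µg, which is implausible for low-binding plastic flooded with serum protein. Binding to the chemokine or other proteins leaves the aptamer intact and is generally reversed by denaturation, while a reaction at the amino linker would not shorten the chain.

The group should expect about 95% to remain full length at 24 hours, a change probably within the scatter of the gel. Confidence that well over half will survive is very high. They should size the order for a single 2 µM dose per tube, without top-ups or preliminary stability work.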